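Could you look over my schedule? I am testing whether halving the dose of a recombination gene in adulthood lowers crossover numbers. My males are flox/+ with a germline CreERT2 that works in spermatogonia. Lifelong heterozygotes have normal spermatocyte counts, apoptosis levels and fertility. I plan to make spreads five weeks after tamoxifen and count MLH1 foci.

Waiting several weeks is standard, and its weakness is that, if deletion kills spermatocytes and blocks their replacement, you end up scoring cells that escaped it. Your cells keep one working copy, however, and your lifelong heterozygotes show that this is enough for survival. Nothing should favor escapers, so keep the five weeks, which also lets cells enter meiosis with the dose already reduced. Confirm recombination in germ cells from each male, count MLH1 foci blind against tamoxifen-treated controls, and treat each mouse as one replicate.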